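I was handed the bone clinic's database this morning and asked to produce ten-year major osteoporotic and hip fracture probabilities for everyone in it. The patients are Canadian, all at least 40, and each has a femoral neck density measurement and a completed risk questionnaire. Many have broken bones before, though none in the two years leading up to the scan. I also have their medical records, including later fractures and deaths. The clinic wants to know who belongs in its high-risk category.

My instinct is to run Canadian FRAX and export the answers. But its prior fracture box treats one broken wrist the same as a broken vertebra or three separate breaks. Site and number still matter years later, and bone density doesn't make up the difference. I need the actual histories.

First I'll count distinct, clinically diagnosed low-trauma fractures per person, taking care that repeat visits for one injury count once. Skull, neck, hand, ankle and foot fractures are out. Clinical vertebral fractures get their own flag.

Next I'll run FRAX with femoral neck density, ticking "yes" for anyone with a qualifying fracture.

Then comes the part that changes the answers. Anyone with at least two fractures gets major fracture probability multiplied by 1.3 and hip probability by 1.7, even if neither break involved the hip or spine. Someone whose only fracture is clinical vertebral gets 1.3 on major fracture probability alone. If both descriptions fit, I use 1.3 just once. Everyone else stays unchanged, including people with a lone hip fracture, whose risk may already be captured by age and density.

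Only then do I apply the 20% and 3% thresholds. A patient with old wrist and humerus fractures scoring 17% and 2.2% would move to 22.1% and about 3.7%, crossing both.

How far can I trust this? The factors are only internally validated, mainly in women. The hip factor is imprecise, and the excess after exactly two fractures may be smaller. I'll retain the raw scores, and I won't extend the factors to silent vertebral fractures found on imaging.

Since I have follow-up, I can check. Within each history group, I'll divide observed ten-year cumulative incidence, with death as a competing risk, by mean predicted probability. For local factors, I'll do that in a random two-thirds, keep ratios whose confidence intervals exclude one, and confirm that adjusted ratios sit near one in the remaining third.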